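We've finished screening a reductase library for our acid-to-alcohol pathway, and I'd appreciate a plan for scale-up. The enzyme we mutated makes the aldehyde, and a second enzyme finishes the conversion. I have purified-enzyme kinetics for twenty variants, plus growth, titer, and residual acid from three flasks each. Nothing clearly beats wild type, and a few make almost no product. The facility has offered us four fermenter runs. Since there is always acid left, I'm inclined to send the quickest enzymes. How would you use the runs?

Residual acid can come from too much reductase activity as well as too little. When aldehyde production outpaces removal, the excess can harm cells and enzymes or be reoxidized, giving you acid again after ATP and NADPH have been spent. Flasks carry less flux and may never expose this. Sending only quick enzymes could therefore miss a far less efficient one that would do best at scale.

Here is what I would do.

1. Drop the poor growers and obvious low producers. Keep everything whose titer is about that of wild type, allowing for the variation among your three flasks. Ignore residual acid at this stage.
2. Work out how active each remaining enzyme is as a fraction of wild type. Use v = kcat × S/(Km + S) with low, middle, and high guesses for the internal acid concentration S. Since those are guesses, look at kcat/Km too.
3. Book the slowest of these first, even if it is roughly ten times less efficient. This is the most important change to your plan. Use the other runs for wild type, your best flask producer, and a variant in the biggest activity gap left. If the titers cannot be told apart, choose for coverage of the range.
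4. Take samples through each run for product, acid, and biomass, and assay aldehyde if you can. Should lower activity improve both growth and conversion, turn down wild-type expression as a separate test of overload.
5. Rerun the winner, then put it through fed-batch before you mutate anything else. Even a slow variant can stall during feeding. If it does, investigate the second enzyme and its cofactor. An NADH-using replacement is worth testing, while simply adding more enzyme or NADPH regeneration can backfire.

The evidence is slim, enough to justify one slow candidate but no general preference for them. If you find that extra expression lifts fermenter titer and growth holds up, go back to your quickest enzymes.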